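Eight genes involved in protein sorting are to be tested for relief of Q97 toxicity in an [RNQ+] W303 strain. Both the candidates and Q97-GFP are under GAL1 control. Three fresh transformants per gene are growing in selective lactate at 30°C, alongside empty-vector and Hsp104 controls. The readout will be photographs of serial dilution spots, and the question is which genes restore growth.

A spot looks uniform when many of its founding cells keep dividing, and speckled when few do. A cell moved from lactate onto galactose starts making Q97 and the candidate together. Since Q97 aggregates in nearly all expressing cells within about six hours, few cells may gain protection in time. Even Hsp104 can therefore look speckled, and dismissing such colonies as escapers creates false negatives.

It follows that protection should be allowed to develop before plating. Move part of each culture into selective 2% galactose overnight, leaving the rest in lactate. Match densities and spot tenfold dilutions of both on selective galactose and glucose. Call hits from reproducible, even growth beyond empty vector in the preinduced set. Its glucose spots may differ because Q97 kills during preculture.

It also follows that chance escapers should arise with vector too, so count the directly plated colonies and treat a recurring excess as support.

Gradual Rnq1 seed loss is the probable mechanism, though evidence is thin. Pilot both routes with the controls, then retransform hits and check Q97 expression.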